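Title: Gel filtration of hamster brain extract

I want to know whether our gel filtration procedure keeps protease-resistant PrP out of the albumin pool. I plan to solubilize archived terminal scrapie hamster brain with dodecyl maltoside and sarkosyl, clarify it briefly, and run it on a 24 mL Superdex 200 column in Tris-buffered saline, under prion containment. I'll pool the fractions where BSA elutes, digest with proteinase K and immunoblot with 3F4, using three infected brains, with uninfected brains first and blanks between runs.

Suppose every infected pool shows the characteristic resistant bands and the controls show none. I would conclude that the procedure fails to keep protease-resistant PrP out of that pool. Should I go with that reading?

On size alone, you would expect reasonable separation. Large PrP aggregates should emerge near the void, at roughly 8 mL, while albumin elutes at around 14 mL. Finding resistant PrP there therefore raises the question of whether the bands could be misleading.

One possibility is incomplete digestion of normal PrP. Dodecyl maltoside micelles are roughly 70 kDa, so detergent and solubilized PrP could elute near albumin and affect proteolysis. However, the uninfected pools contain comparable detergent and bulk protein, and they show no bands. The characteristic shift from about 33–35 kDa to 27–30 kDa, with its smaller glycoforms, also indicates a trimmed resistant core. Carryover is another possibility, since prions stick to columns, but clean blanks between runs argue against it, and it would not explain the first infected run.

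The route into the pool is less certain. Your running buffer has no detergent, so sarkosyl and maltoside are diluted and redistributed during the run. PrP could aggregate, stick and trail through later fractions, or assemble further after collection. Terminal hamster brain contains so much resistant PrP that, as a rough estimate, a tail of 1% or less could give clear bands. The blot would therefore not establish that resistant PrP is albumin-sized, or that much of the load ends up there.

Your conclusion makes neither claim, though. Whether the material arrives as small particles, travels with detergent or trails from larger aggregates, the pool produced by this procedure contains protease-resistant PrP. Brief clarification and detergent-free buffer are parts of the procedure being tested, so they are possible explanations for its failure.

Yes, I would go with your reading as worded. With characteristic bands from all three brains and clean controls, the risk of a false positive is low, and I would be confident in that conclusion.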